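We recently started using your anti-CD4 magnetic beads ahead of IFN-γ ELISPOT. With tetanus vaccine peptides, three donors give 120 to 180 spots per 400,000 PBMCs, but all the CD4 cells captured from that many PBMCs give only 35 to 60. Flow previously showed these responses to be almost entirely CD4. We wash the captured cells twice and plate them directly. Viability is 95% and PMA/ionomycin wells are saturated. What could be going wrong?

Most likely you have removed the antigen-presenting cells. CD4 cells plated directly on their beads can lose this much of their response, probably because they need monocytes, B cells or dendritic cells to present peptide efficiently on class II. PMA/ionomycin bypasses presentation, so those wells don't test this.

If you only need to attribute the response to CD4 cells, switch to anti-CD8 beads and plate the CD8-depleted PBMCs, since they retain their presenting cells and leave the responders free of beads. The captured CD8 cells can supply a CD8 assay if you want one, as they can respond well to peptide while still on beads.

If you need purified CD4 cells, add back autologous presenting cells. The easiest source is the CD4-depleted fraction, at about 100,000 to 200,000 cells per well. Monocytes express some CD4 and may be partly lost from that fraction, so 20,000 to 50,000 CD14-selected monocytes from a separate aliquot are a cleaner option.

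The other candidates are poor capture and interference from attached beads. Count the captured cells and stain both fractions for CD3 and CD4, using a clone the beads don't block. If many CD4 T cells remain behind, adjust the bead ratio and mixing. Bead interference matters more with large beads, and is avoided by detachment or negative selection.

On one plate, compare whole PBMCs, CD8-depleted PBMCs, captured CD4 cells alone, captured cells plus presenting cells, and presenting cells alone, each with and without peptide. Keep the starting-cell equivalents constant. Recovery towards 120 to 180 spots with add-back confirms the cause. If capture is good but add-back fails, try untouched CD4 cells with monocytes.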